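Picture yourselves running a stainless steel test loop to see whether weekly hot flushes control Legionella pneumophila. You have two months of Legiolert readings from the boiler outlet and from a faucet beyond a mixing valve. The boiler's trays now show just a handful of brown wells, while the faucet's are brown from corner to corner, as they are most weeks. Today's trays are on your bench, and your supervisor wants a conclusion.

Announce that Legionella survives at the faucet, and you may have named the wrong organism. Another species living there can fill tray after tray, even when the boiler's positives are real. So before you discard or report anything, pick large and small positive wells at random from every tray and run species-specific PCR, sampling under BSL-2 containment. If they all confirm, give the concentration and how many you tested. If some fail, test the rest and recalculate from confirmed wells, or call that tray unquantifiable. Only confirmed numbers can tell you whether flushing works.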